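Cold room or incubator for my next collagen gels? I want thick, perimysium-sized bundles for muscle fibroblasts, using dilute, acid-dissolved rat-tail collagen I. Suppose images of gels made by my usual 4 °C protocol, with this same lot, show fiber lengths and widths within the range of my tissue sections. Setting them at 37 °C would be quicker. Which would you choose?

Choose the cold room. Changing methods makes sense when you need large bundles and have no images showing that your gels contain them. In that case, crowding with 8 kDa polyethylene glycol at 37 °C would be the place to start, since cold gelation may not give equivalent bundles, though little evidence bears on that.

Your images already confirm the dimensions you need with this collagen. Simply moving the same mixture to the incubator would give you a fine mesh. Carry on with your 4 °C protocol.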